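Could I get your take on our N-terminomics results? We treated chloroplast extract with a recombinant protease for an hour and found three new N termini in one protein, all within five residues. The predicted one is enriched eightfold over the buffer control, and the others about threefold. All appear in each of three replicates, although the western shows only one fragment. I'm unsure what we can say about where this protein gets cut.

You can say that the protein is reproducibly cleaved within that five-residue stretch, with the predicted bond as the best candidate for the primary site. One western band fits perfectly well, since the fragments would differ by only about 0.5 kDa at most.

There are three explanations worth considering, in this order:

- Your protease cuts once, and aminopeptidases in the extract trim the new end. This is my bet if both weaker termini lie downstream of the predicted one. Trimming can't produce an upstream terminus from that cut.
- Your protease cuts several neighbouring bonds, as enzymes with loose specificity often do in an exposed region.
- An endogenous protease makes some of the cuts after yours activates it or exposes the region.

Check the order of the termini first, and confirm that each has convincing spectra and the expected N-terminal label. Don't read eightfold versus threefold as relative site usage, because each ratio also depends on that peptide's background in the control.

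The most useful next experiment is to digest purified substrate, or a synthetic peptide spanning the region, and analyse it by mass spectrometry at about 0, 5, 15 and 60 minutes. Include catalytically inactive protease prepared the same way, since buffer alone doesn't control for contaminating enzymes. A single cut would implicate the extract in the other two, whereas all three appearing together would support direct cutting at several bonds.

If you can't get a clean substrate, run that time course in extract with and without an aminopeptidase inhibitor such as 50 to 100 µM bestatin. Late or suppressed secondary termini would support trimming, although bestatin won't block every aminopeptidase. Mutating the predicted site is a further test of whether all three depend on one cut.

For now, I'd write: "Protease treatment enriched three closely spaced N termini in all three replicates, most strongly at the predicted site. The adjacent termini may reflect secondary trimming or alternative cleavage."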